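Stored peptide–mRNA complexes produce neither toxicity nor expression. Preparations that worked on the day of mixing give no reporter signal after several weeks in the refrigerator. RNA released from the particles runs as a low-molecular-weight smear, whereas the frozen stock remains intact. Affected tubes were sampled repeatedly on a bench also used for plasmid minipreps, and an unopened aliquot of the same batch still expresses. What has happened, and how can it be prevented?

The RNA has most likely been degraded by RNase introduced during repeated sampling. Miniprep resuspension buffer contains abundant RNase A, which spreads on pipettes and gloves and remains active in the cold. The working unopened aliquot, assuming it was refrigerated alongside, argues against simple ageing.

The lost toxicity is less diagnostic. RNA breakdown may have changed the particles, or peptide may have aggregated, adsorbed to the tube or been digested by microbial contaminants. Some amphipathic peptide particles, such as those made with WRAP5, can also become gentler over a month or more at 4 °C while still expressing, so low toxicity alone does not mean a batch has spoiled.

1. Discard the opened tubes and any water or buffer used with them.
2. Move RNA work to a separate area treated with RNase decontaminant, using dedicated pipettes, filter tips and fresh gloves.
3. Store complexes at 4 °C as sterile, single-use aliquots in low-binding tubes, or mix them fresh. Storage effects may differ for your peptide, so compare expression and toxicity with a fresh mix on the same plate. Keep stock RNA at −80 °C.
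4. For longer storage, test freezing complexes in 5 to 10% sucrose or trehalose against a fresh preparation.

To find the source, incubate intact RNA with each suspect solution for an hour at 37 °C, including a clean water control, and run a gel. Miniprep-derived transcription templates can also carry RNase, but the intact stock makes that unlikely here.

If unopened aliquots eventually fail too, you have reached the formulation's shelf life, and should use batches sooner or store the components separately and mix on the day.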